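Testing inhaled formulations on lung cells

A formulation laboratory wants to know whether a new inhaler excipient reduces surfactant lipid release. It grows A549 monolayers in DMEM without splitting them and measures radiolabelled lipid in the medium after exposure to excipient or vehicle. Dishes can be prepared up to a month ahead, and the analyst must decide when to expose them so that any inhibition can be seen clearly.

Schedule the exposure so that collection falls about seven days after seeding. Inhibition is easiest to detect when controls secrete well, and output per unit protein is highest at about this age.

Plate 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, and feed every two to four days. On day 5, give both groups serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Extract the medium 48 hours later and calculate:

Secretion = lipid counts per mL × medium volume ÷ cell protein.

A three-week culture can seem a better model of the alveolus, since it divides little, stores lipid and may regain surfactant protein A. Yet its metabolism is failing, phosphatidylglycerol synthesis is disappearing, and around a third of its cells may be dead or dying despite feeding. Membrane lipid from those cells could mask inhibition. Check unlabelled companions of both groups with annexin V and propidium iodide.

The late deterioration is better established than the best day. With another density or medium, try days 4, 7 and 10 first, and do not assume this schedule suits air–liquid interface cultures.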